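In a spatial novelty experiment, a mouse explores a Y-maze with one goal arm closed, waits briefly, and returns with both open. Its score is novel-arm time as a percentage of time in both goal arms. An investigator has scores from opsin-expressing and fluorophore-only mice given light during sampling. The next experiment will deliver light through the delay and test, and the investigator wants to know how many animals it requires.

These scores arise from brief, unrewarded exploration, so anything competing for attention can pull them toward 50%. Sample-phase light ends before scoring, whereas test light flashes throughout it, with or without an opsin. Controls that tolerate the first schedule can therefore fall to chance under the second. Evidence for this loss is limited, and visual distraction is only its suspected cause.

Let C be the control mean under the new schedule. The preference available to remove is C − 50. If stimulation removes a fraction f, the groups differ by D = f × (C − 50). For 80% power at a two-sided 5% level, each group needs about 16 × SD²/D² mice.

Assume an SD of 12 points and f = 1. Borrowing an old mean of 65% gives 11 mice, but 55% gives 93, and at 50% no number suffices.

It follows that C must be measured. Provisionally assume 50–55%, then pilot separate tethered, opsin-free groups with no light, sample light, and delay-plus-test light. Proceed only if the last group clearly exceeds chance, using its mean and SD in the formula.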